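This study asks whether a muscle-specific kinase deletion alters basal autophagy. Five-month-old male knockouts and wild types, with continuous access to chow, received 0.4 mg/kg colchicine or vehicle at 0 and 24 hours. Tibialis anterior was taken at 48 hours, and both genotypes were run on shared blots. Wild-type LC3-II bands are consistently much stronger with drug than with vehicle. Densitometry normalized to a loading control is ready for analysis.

Fed comparisons can miss genotype differences when colchicine fails to produce its usual LC3-II rise. Laboratories vary in this respect, so the analyst should look at the wild-type controls first. Failed accumulation, or a question about induced flux, would call for fasted arms at the same dose, since 0.6 mg/kg can be lethal.

Our fed wild types accumulate LC3-II and our question is basal, so the fed analysis will proceed. We will subtract each genotype's vehicle mean from its colchicine mean and test the genotype-by-colchicine interaction.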